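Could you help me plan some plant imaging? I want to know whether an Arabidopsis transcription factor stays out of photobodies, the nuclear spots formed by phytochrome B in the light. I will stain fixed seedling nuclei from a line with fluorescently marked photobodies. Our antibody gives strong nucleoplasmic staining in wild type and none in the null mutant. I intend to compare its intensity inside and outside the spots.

Ordinarily, unstained spots would be read as absence, but an antibody can stain nucleoplasm and miss puncta. One p32 antibody does this with an overexpressed fusion in chicken cells; plants need their own check.

Express a fluorescent fusion of your factor, epitopes intact, in the marker line. Apply your exact antibody and protocol, using three separable colours. Confirm diffuse staining, then inspect fusion-containing photobodies. Staining phytochrome cannot substitute.

If the antibody tracks the fusion there, report endogenous negatives as "no detectable enrichment". If it misses the fusion, or the fusion never enters, report recruitment as undetermined.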